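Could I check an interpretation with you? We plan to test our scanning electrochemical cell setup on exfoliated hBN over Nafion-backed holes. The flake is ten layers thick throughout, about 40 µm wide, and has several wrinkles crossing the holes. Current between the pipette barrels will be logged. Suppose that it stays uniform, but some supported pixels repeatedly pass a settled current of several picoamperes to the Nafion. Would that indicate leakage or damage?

Uneven wetting is the usual suspect for patchy maps, but a uniform barrel current would set that aside.

Current above a blocking floor sometimes has an innocent explanation, when a covered passage leads to an opening nearby. With monolayer hBN, protons can cross the crystal and follow a wrinkle to a hole, probably through water underneath. That requires them to get through the intact crystal first.

Yours has ten layers, and hBN gives no detectable proton current by about four, even at strained rims. Whatever cavities lie beneath your wrinkles, an intact flake denies access to them. Several picoamperes would therefore mean that current is passing through a break or going around the crystal. Read it as you propose, and make the ordinary checks for tears, electrolyte around the flake's edge and stray electrical paths.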